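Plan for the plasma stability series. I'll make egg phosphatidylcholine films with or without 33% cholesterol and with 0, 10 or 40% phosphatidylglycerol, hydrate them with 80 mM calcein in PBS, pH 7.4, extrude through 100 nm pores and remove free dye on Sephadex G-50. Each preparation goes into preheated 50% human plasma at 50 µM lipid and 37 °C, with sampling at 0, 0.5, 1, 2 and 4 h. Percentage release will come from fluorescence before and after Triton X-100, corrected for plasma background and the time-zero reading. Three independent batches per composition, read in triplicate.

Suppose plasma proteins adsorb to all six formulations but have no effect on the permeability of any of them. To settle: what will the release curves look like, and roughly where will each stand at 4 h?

With protein effects set aside, the question is whether dilution and four hours at 37 °C release calcein by themselves. Calcein carries three to four negative charges at pH 7.4 and escapes intact bilayers over days or longer. Egg phosphatidylcholine is far above its phase transition, and 50 µM is orders of magnitude above the concentration at which vesicles dissolve. Assuming your phosphatidylglycerol is also long-chain and unsaturated, 40% still gives a stable bilayer. Composition should therefore shift leakage by only a few percentage points.

The calcein also acts as an osmolyte. With its counterions, it adds roughly 300 mOsm to the PBS, so the vesicles will take up water in isotonic buffer. Extruded vesicles absorb part of that by rounding up, and any transient rupture should happen mainly on the G-50 column, where the escaped dye is removed. Plasma adds little further osmotic stress, and an immediate loss on mixing falls into your time-zero correction.

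Complete lysis should give roughly 10 µM calcein, so inner filtering or Triton's effect on plasma fluorescence could shift the 100% value. Even a 20% error there would only turn 4% release into about 5%.

Expect six nearly flat, largely overlapping curves, starting at zero and reaching roughly 0 to 5% at 4 h. The cholesterol formulations should sit around 0 to 2%, with the cholesterol-free ones perhaps a few points higher and no pronounced ordering by phosphatidylglycerol. Adsorption alone will not produce release of tens of percent.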